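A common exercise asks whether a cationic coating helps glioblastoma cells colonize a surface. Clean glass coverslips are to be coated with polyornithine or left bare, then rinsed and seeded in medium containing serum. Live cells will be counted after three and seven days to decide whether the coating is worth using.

Ordinary rinsing is sufficient here. It misleads on cured thiol–acrylate gels, where glioblastoma cells appear to need charge until the gels have been dialyzed and soaked in ethanol. A glass coverslip, however, has no cured gel that could hold residues or be changed by such processing, so those steps are unnecessary.

Rinse coated and bare coverslips alike, seed replicates at equal density, and compare their live counts. If the coated glass reliably carries more cells, credit the coating and use it.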